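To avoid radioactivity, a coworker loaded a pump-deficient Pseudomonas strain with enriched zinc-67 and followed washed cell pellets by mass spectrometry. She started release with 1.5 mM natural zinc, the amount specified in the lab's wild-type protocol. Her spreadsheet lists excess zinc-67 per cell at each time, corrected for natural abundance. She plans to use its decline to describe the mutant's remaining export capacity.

Label loss reflects total export multiplied by the labeled fraction of the exportable pool. A chase near this mutant's inhibitory concentration could swell that pool or impair the cells, making export look weak.

She should sum all zinc isotopes to obtain total content before and after chasing. Next, she should measure the mutant's own growth IC50 and repeat at several doses, starting near a tenth of it while greatly exceeding the label. If total zinc soars and label loss slows, she should use less. Evidence is limited, and endpoints may show no difference, so she should compare full time courses.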